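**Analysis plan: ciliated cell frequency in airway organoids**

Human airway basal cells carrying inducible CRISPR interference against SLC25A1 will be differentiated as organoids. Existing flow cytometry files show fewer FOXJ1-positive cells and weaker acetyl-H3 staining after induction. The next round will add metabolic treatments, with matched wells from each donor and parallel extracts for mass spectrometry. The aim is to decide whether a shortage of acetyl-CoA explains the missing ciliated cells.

Each cytometry event sums acetyl-H3 staining over a nucleus, and each extract merges acetyl-CoA from every source. Neither reveals whether the supply reaches lineage genes. ACSS2 with acetate can therefore look successful metabolically while further reducing ciliated differentiation.

**Primary comparison.** We will express SLC13A5 in repressed cells to allow citrate entry, then compare wells with and without citrate after verifying uptake. The endpoint is the within-donor difference in FOXJ1-positive percentage at about three weeks. We anticipate only partial recovery toward uninduced levels.

**Supporting outcomes.** We will assay accessibility and H3K27 acetylation at the FOXJ1 promoter around day 2. Final goblet cell counts will check for a general differentiation block.

**Source comparison.** ACSS2 and added acetate will be crossed in induced and uninduced organoids, with two-sided tests. Baseline medium acetate will be recorded because it may already be saturating.

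**Interpretation.** Failure of acetate will not reject the hypothesis. Together with citrate rescue and a matching defect from ACLY guides, it will support dependence on citrate-derived acetyl-CoA. Distinct pools will remain an inference, since excess ACSS2 might itself do damage.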